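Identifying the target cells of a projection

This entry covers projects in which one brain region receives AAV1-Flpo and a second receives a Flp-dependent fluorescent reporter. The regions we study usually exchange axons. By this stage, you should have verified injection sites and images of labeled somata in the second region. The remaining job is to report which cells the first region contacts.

1. Keep the design under consideration even if the return projection is heavy. AAV1 moves both ways, but pathway size can mislead. At 7 × 10^12 vg/mL in rat external pallidum, AAV1-Flpo seems to switch on a striatal reporter chiefly in recipient cells, despite enormous reverse input.
2. Find a compartment favored by incoming terminals but not by neurons projecting back. Everything depends on this, because identical distributions cannot distinguish the routes.
3. Trace the source's axons, and inject FluoroGold at the source in other animals. These provide the forward and backward reference patterns.
4. Count somata in equal, neighboring areas inside and outside that compartment, staying within reporter coverage so that uninfected tissue doesn't bias counts.
5. Compute inside/(inside + outside) per animal. Viral values resembling FluoroGold's point to retrograde transport, whereas values shifted strongly toward the terminals favor transsynaptic spread.
6. If the terminal pattern wins, write "putative recipients," since proving individual connections takes optogenetic recording.
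7. Repeat these checks in every new pathway, because experience differs among laboratories and retrograde labeling can be substantial.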